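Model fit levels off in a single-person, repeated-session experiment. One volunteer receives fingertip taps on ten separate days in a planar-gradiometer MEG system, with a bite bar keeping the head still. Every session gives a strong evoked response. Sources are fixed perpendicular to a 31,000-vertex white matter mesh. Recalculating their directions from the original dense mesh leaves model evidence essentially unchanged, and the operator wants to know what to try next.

Cause: This is expected. Dense or patch-averaged white normals differ from decimated ones by around 10°, under MEG's approximate 15° resolution.

Remedy: Switch to white-to-pial link vectors, a change of around 25°. Retain matching vertices and triangles when decimating both surfaces. Give each white vertex w the direction (p − w)/‖p − w‖, with p its pial counterpart, then recalculate the lead fields.

Check: The benefit is not well established across systems and tasks. Reinvert each session and treat a free-energy increase greater than 3 over the decimated normals as an improvement.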